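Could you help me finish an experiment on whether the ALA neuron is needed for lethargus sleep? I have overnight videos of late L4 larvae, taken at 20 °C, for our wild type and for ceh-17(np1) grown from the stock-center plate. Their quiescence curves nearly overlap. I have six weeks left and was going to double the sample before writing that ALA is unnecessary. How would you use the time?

I would spend it on crosses. Your stock carries a second mutation, the X-linked nonsense allele fln-2(ot611). Its sleep totals look ordinary, but outcrossed ceh-17 animals sleep less, with shorter sleep bouts and longer motion bouts in a lethargus of unchanged length. Doubling the sample would only make a misleading comparison more precise. The first two steps below matter most.

1. Type fln-2 by sequencing or allele-specific PCR in the mutant, your controls and the males you will mate. Carrier males would put ot611 straight back.
2. Backcross to verified wild type. Confirm that the resulting line is homozygous for np1 and free of ot611.
3. Film that line, the original stock and wild type under identical conditions, at one frame every two seconds.
4. Subtract consecutive images, calling a frame quiescent when the change is below 1% of body size. Quiescent runs over six seconds are sleep bouts, and the rest are motion bouts. Check these cutoffs with paralyzed worms and awake larvae, because confinement can induce sleep.
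5. Divide quiescent frames by all frames in ten-minute windows. Report lethargus length, bout durations and transition counts, and look outside lethargus for general movement defects.
6. Plot sleep bout duration against preceding motion duration. Test the interaction between genotype and motion duration, with animal as a random effect. Wild type sleeps longer after longer activity, and this is impaired in both stock and outcrossed mutants, so start on your existing videos today.

A deficit seen only after outcrossing indicates a background modifier. Crossing removes other variants too, so fln-2 remains a candidate until you reintroduce ot611 alone. Rescue or a second allele would tie the deficit to ceh-17, while a claim about ALA needs cell-specific manipulation because SIA neurons also express the gene. For now, write only that this strain had similar total quiescence.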